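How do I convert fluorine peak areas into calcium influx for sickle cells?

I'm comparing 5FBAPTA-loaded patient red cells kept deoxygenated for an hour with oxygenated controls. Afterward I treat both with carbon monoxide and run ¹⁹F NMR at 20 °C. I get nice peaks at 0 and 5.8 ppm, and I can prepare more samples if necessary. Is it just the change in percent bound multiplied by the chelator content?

Yes, but your percent bound is probably too low. Red cells contain a third form of the indicator, thought to be its calcium complex associated with hemoglobin, which disappears into the baseline at 20 °C. Expect to overlook around a third of the chelated calcium, however good the spectra look.

Rinse your next samples in calcium-free saline to clear external calcium and leaked indicator. **Lyse them by freezing and thawing, then run relaxed spectra at 37 °C.** Fit the free peak (F), the 5.8 ppm peak (B) and the broad hump near 7.3 ppm (P). Don't let automatic baseline correction flatten that hump.

Find total chelator per liter of cells, C, with a known spike of its potassium salt. Then calculate C × (B + P)/(F + B + P), subtract the preincubation value, and divide by your one hour. Compare that net flux between conditions.

Avoid simply scaling up your old numbers. The one-third estimate has limited support and could differ in sickle cells. Check that P increases with calcium plus ionophore and that all three peaks together match your loading.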